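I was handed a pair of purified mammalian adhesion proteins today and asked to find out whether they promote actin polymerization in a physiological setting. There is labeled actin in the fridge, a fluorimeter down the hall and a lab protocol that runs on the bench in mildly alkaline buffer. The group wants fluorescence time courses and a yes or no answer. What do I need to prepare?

I should set temperature, pH and salt all at once: 37 °C, pH 7.0 measured warm, and 100 mM KCl. Simply salting the bench protocol could give me a false no. Salt screens binding, and activated talin-vinculin, for instance, tolerates it much better in warm, neutral buffer. My pair may differ, so I also need evidence that it works at all. I'll run it in 25 mM KCl at 20 °C and pH 7.8, dividing each condition's steepest slope by its own actin-only value. Two negatives would send me back to the preparation and its activation.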